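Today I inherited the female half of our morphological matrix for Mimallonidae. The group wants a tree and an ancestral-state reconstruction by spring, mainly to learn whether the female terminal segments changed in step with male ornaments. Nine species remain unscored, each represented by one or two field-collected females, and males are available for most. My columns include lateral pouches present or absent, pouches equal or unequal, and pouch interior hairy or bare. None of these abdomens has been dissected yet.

The reconstruction depends on my scores, and all three columns could end up describing my handling. These pouches can contain loose setae that apparently come from males. Extending the segments can eject most of them, so a packed pouch might be scored as bare or overlooked. If only one side empties, I could invent an asymmetry. Above all, I need a record of each female before I extend her.

1. I will start with the males, photographing deciduous setae at the valve bases, in membranous pockets and in the storage fluid, with little handling.
2. Each macerated female will go gently into fresh water. The sexes will never share dishes or tools.
3. While she is still retracted, I will make submerged ventral and dorsal stacks fit for the paper. I may pick off obscuring scales, but brushing, pressing and flushing must wait.
4. I will note each pouch's position and fullness, using the moth's own left and right.
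5. Under the microscope, I will slowly brush the soft segments rearward and collect whatever comes out, labeled by specimen and side.
6. I will take the same views again, both to detect losses and to see how the pouches relate to the apophyses posteriores.
7. I will compare the length, thickness and shape of the collected setae with those of both sexes, and look for sockets inside the pouches.
8. Last, I will clean around any sacs on the apophyses, stain lightly, take final images and store her in glycerol with the contents. Any female that changed gets figured in both states.

For the matrix, I will judge symmetry from both pouch walls and reserve "hairy" for setae that grew there. Loose contents belong in separate notes, where absence will not mean unmated. These precautions are untested and rest on very little evidence, so I will review my image pairs before claiming that preparation affected anything.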